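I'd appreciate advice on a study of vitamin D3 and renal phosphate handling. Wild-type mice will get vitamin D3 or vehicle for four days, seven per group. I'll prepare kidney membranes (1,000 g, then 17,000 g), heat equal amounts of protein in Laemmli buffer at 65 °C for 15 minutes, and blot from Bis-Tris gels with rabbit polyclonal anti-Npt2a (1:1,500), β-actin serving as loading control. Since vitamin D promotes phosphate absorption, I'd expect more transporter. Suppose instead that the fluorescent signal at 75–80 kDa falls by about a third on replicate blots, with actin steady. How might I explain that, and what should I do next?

Your expectation fits the intestine, where active vitamin D increases phosphate uptake, partly through Npt2b. The kidney responds to the resulting load. Both absorbed phosphate and vitamin D signalling raise FGF23 from bone, which acts through FGF receptors and Klotho to remove Npt2a from the brush border and reduce its expression. Four days is ample for this, and it can outweigh the opposing effect of suppressed PTH.

I would consider whether preparation could mimic the fall. Npt2a can aggregate on heating or appear as smaller fragments, and actin would reveal neither. However, 75–80 kDa fits the mature glycosylated protein, and identically heated samples should lose similar proportions, so a treatment-specific loss of a third is unlikely. A look at the full lanes is enough. Your 17,000 g pellet is also a crude fraction, so it cannot distinguish fewer transporters overall from movement into lighter vesicles, though either would fit downregulation.

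The likeliest explanation is a real reduction in membrane Npt2a, driven by FGF23. Next, measure plasma intact FGF23, PTH, phosphate, calcium and creatinine, with urinary phosphate and creatinine for fractional excretion. I would expect higher FGF23, lower PTH and greater phosphate excretion. Add Slc34a1 mRNA and brush-border staining, and check weight and food intake for hypercalcaemic illness. FGF23 blockade would then test causation.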